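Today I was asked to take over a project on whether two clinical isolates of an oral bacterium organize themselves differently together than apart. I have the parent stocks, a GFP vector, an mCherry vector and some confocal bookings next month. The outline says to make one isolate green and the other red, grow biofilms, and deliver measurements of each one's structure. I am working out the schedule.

Does it matter which isolate gets which color? It might. In Streptococcus mutans, an isolate that makes a lawn with GFP can ball up with an mCherry construct, while another is indifferent to the choice. An unlucky assignment could make two unlike isolates seem similar. The observation is thinly documented, and other parts of the construct could be to blame, so I have no rule for guessing the safe assignment.

Could I settle it with colony counts and a biomass stain? Those can stay level while the three-dimensional structure changes, so I need images. That means four transformations instead of two, with the choice of pair postponed until I have seen every strain by itself.

My first bookings will go to the four transformants and two parents, grown separately in at least three independent rounds. I will sample no fewer than five spots in each biofilm. The parents have no reporter, so everything gets one counterstain in a free channel, and fluorescent dextran will show me the glucan.

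I will fix the rejection rule now. If a transformant keeps differing from its parent in lawn or aggregate habit, coverage, aggregate size or thickness, by more than my replicates differ, I will not use it. GFP gets no benefit of the doubt.

Should one red strain fail, that isolate becomes the green partner, provided the other strains pass. Should all pass, I will set up both combinations and make sure the layout tracks the isolate. Should no combination remain, I will return to cloning with another vector or reporter. I will never blend a compromised pairing into the results.

The last bookings are for the actual question. I will seed the chosen strains alone and half-and-half, keeping the total inoculum equal, and measure height, volume per area and overlap. After inspecting side views and projections, I will judge each partner against the very same transformant grown alone.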